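A flow cytometrist naturally assumes that less staining means less protein. Yet antibody 11G2 nearly stops recognising the protease ADAM10 on dying T cells while the protease grows more active. Its binding site is probably pulled out of reach by a newly exposed membrane lipid.

A biochemist may similarly read a missing band as a channel's failure to assemble. But on blots of intact complexes, an antibody can overlook a full-size channel while detecting a smaller form. Burial of its sites among the subunits is one possible reason.

In each case, a molecule's surroundings may decide whether it gets counted.

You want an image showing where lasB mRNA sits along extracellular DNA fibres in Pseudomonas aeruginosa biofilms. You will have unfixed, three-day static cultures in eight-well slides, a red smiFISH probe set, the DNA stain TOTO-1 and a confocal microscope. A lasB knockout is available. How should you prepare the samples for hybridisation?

Notice that the association you hope to see could occupy the surface by which you detect it, lowering the signal without lowering the amount.

- The detector, an antibody above, is now an oligonucleotide.
- The recognition site is a stretch of RNA.
- The obstruction, perhaps membrane or subunits above, is fibre DNA.
- The mistaken verdict, lost protein or failed assembly, becomes an empty matrix.

The remedies match less well. Proteins can be fully denatured for a second measurement, but dismantling the matrix would destroy your map.

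Because intact fibres shield their RNA and give almost no signal, digest them only partway. Rinse gently, then treat separate wells with 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C, in Tris buffer with magnesium and calcium. Treat the knockout likewise. Rinse, equilibrate and hybridise overnight. Expect useful labelling at 0.05–0.1 mg/mL, and pick the least enzyme that gives clear signal on uninterrupted fibres.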